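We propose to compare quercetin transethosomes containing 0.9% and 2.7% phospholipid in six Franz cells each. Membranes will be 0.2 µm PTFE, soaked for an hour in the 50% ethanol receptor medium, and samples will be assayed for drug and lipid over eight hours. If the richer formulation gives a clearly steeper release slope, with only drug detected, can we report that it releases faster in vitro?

A referee might suspect that whole vesicles slipped through, but a lipid-free receptor would answer that. I also considered whether the barrier could withhold part of the sample, as gauze lowers antibody readings from salmon mucus, probably by binding the protein. To distort your ranking, it would have to hinder one formulation more than the other. Nylon does so, making the lipid-rich one look slow even though dissolved drug crosses normally.

However, you specify presoaked PTFE, with the drug, lipid range and medium for which it is known to retain only about 1% or less of the dose and give short lags. The ordinary reading would stand. Proceed as written, and report the faster in vitro release with its confidence interval.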